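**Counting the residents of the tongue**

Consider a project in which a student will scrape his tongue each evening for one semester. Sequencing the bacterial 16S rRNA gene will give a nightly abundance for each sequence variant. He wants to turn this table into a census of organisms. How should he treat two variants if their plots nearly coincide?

Coinciding plots only identify a pair worth checking. Differing gene copies in one cell vary together, but on the human tongue so do some variants from different families, and pooling those very likely undercounts organisms.

Classify both sequences and search them against whole genomes of their taxa and close relatives. Retain two entries when they clearly match different taxa. Combine them when one genome carries both and their reads consistently reflect its copy ratio, but do so provisionally, since the resident strain could differ. When similar sequences share no genome, present the census both ways.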